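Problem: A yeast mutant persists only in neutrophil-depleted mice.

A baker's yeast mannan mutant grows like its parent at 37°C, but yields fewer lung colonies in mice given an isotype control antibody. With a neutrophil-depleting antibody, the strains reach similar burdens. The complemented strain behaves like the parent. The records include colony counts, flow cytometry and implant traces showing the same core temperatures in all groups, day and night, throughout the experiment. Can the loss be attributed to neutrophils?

Diagnosis: Rescue can mislead when a treatment also cools the host. Healthy mice approach 38°C nightly, and some wall mutants fail there despite growing well at 37°C. Cyclophosphamide, for example, can lower core temperature by about 1°C and might thereby rescue a mutant regardless of immunity.

Here the implant traces match. The mutant persisted in depleted mice at the same temperatures at which it was lost from controls, so cooling cannot explain the difference. Proceed with the standard analysis.

1. Confirm from the flow cytometry that neutrophils were depleted in the lung over the relevant period. Identify them with markers that the depleting antibody does not mask, and check whether other populations changed.

2. Convert each animal's colony count to log10 burden, using the same denominator throughout, such as whole lung. Record the detection limit and how you handled samples below it.

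3. Within each antibody group, calculate the deficit as mean log10 parent burden minus mean log10 mutant burden. A deficit of one corresponds to a tenfold difference in geometric means.

4. Subtract the depleted group's deficit from the isotype group's deficit. A positive value means that depletion helped the mutant more than the parent.

5. Fit log10 burden against strain, treatment and their interaction. Report the interaction with its confidence interval, and plot the individual animals, since small groups can leave the size of the rescue uncertain.

6. Repeat the comparison with the complemented strain to confirm that the defect tracks with the intended gene.

Resolution: If depletion worked and the deficit clearly shrank, report that neutrophils contribute to the mutant's poor persistence. Include the temperature traces with the supporting data. This conclusion needs no warming experiment, although identifying how neutrophils control the mutant would take further work.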